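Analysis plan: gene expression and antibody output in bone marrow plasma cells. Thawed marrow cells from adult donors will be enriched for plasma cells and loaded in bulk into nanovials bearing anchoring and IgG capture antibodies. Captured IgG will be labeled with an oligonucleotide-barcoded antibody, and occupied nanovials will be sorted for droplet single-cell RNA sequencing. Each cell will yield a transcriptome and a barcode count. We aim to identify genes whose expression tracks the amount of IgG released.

Barcode counts must reflect each cell's own secretion. Chilling alone does not ensure this, because residual IgG released during crowded loading binds other nanovials and survives washing. Sequencing would count it as the resident cell's output. We will therefore intercept it with soluble anti-IgG during loading.

**Preparation.** Cells will be cleared of debris and dead cells on a density gradient, washed and chilled. Each 250,000 cells in 50 µL will receive 1.4 µg of anti-IgG in 5 µL, about 25 µg/mL, before any contact with nanovials. The antibody will be unconjugated so that it cannot bind streptavidin.

**Loading.** Without washing, cells will be pipetted through concentrated nanovials, at 1.4 nanovials per cell, for 30 seconds on ice. After addition of 1 mL of cold, biotin-free medium, tubes will rest on ice for one hour.

**Blocker removal.** Nanovials will be rinsed twice on a 20 µm strainer with 1 mL of cold buffer, since remaining blocker would compete for true signal. They will be flushed from the inverted strainer with 2 mL into a buffer-precoated tube and spun at 300 × g for five minutes at 4 °C.

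**Capture.** Samples will rotate at 10 rpm in warm, blocker-free medium for 30 minutes at 37 °C, then be labeled on ice. Longer capture risks saturation, which would weaken associations with expression, so any extension will require a time course.

**Validation.** The benefit is not well established for thawed cells. A flow cytometry pilot with and without blocker will compare IgM-positive and IgA-positive cells, empty nanovials and nanovials never exposed to cells. We will proceed if the negatives fall and the bright population persists.

**Analysis.** The threshold will be the 90th percentile of counts among IgM and IgA cells, which passes 10% of them by definition. Within IgG cells, expression will be correlated with counts separately for each donor.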